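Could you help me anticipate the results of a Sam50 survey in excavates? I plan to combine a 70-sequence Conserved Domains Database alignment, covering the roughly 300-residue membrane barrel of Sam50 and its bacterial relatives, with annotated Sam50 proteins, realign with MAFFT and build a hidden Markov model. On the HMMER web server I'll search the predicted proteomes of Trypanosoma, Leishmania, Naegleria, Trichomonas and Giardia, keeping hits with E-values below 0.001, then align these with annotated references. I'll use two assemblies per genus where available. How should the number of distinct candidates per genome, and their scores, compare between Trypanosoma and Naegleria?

I'd start with what these organisms need. Trypanosoma and Naegleria both have aerobic mitochondria that must insert β-barrels into the outer membrane, and Sam50 usually does this as a single-copy gene. Neither has a plastid to contribute further Omp85 relatives. A profile spanning roughly 300 residues, built from bacterial and eukaryotic sequences, should be well suited to finding even divergent copies.

Could the model simply recognise barrels in general? Alternating hydrophobic and polar residues are common to membrane strands, so I can imagine VDAC or Tom40-like proteins earning weak partial matches. To inflate the count, though, they would have to pass an E-value of 0.001. The profile rewards Omp85-specific conservation in a particular order, including the conserved loop near the C-terminus, and those other barrels differ in both sequence and strand number. I'd expect them to fall short, and the planned alignment should expose any marginal intruder.

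I also wonder whether the assemblies could distort the count. A hybrid Trypanosoma cruzi genome may list both alleles, and a split Naegleria gene model could appear twice. That could readily turn one hit into two, but near-identical sequences or complementary fragments are easy to recognise, especially with a second assembly.

As for scores, trypanosomatid proteins tend to be divergent, which might favour Naegleria. However, including trypanosomatid Sam50 among the annotated training sequences could offset or reverse that. I'd compare bit scores, since E-values depend on database size.

So I expect the two genera to look much alike, with about one distinct Sam50 candidate per genome, comfortably past the threshold and aligning across most of the barrel. Naegleria may score somewhat higher, but I wouldn't read biological significance into a modest gap in either direction.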